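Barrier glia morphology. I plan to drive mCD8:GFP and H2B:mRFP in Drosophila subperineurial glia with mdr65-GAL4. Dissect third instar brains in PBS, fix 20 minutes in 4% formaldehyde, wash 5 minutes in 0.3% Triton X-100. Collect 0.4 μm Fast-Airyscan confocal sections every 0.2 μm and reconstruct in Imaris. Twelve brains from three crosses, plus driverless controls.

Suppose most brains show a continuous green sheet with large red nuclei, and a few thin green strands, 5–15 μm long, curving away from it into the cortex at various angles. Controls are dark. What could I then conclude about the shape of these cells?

A subperineurial glial cell enters this procedure as part of a sealed layer, joined to its neighbors by septate junctions and covered by perineurial glia and the neural lamella. During dissection it spends some minutes in PBS without nutrients and may be tugged, but it retains that support. Formaldehyde then reaches it quickly because it lies near the surface. Could stress in this interval create the strands? Osmotic or mechanical injury would more probably produce blebs, tears or retraction near damaged sites. Producing slender inward extensions up to 15 μm long in most brains, beneath an intact sheet, would require considerable remodeling and is unlikely with prompt fixation.

The cell next meets Triton. Formaldehyde fixes lipids poorly, so some membrane is extracted and the reporter could shift. However, mCD8:GFP is a transmembrane protein that has undergone 20 minutes of crosslinking, and five minutes of detergent is mild. Dimming or breaking a fine process is much more plausible than building one through fixed cortex.

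Under the microscope, the bright sheet could cast blur into deeper planes. That blur follows the optical axis and extends over roughly a micrometer, so it cannot readily explain curved strands of 5–15 μm at varied angles. The 0.2 μm steps allow their attachment to be traced in the original sections, independently of Imaris smoothing. Dark controls also argue against autofluorescence and driver-independent expression.

The supported conclusion is that third instar subperineurial glia are flattened, large-nucleated cells that form a continuous sheet and also send occasional thin processes, about 5–15 μm long, into the cortex. Their shape therefore extends beyond the surface layer. The finest processes may be narrower than they appear, and these images do not establish whether every cell has them, what they contact or what they do.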